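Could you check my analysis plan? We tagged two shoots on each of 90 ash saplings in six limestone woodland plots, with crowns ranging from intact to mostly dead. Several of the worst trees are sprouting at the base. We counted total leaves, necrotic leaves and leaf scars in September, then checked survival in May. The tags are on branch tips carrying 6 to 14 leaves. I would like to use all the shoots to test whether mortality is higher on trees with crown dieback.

Go ahead with a single analysis. Pooling becomes misleading when the sample contains very vigorous shoots with more than 20 leaves, typically collar sprouts on badly damaged saplings. These can show little necrosis and survive well, making the sickest trees look healthy. Some of your trees have sprouts, but your tags are on branch tips with at most 14 leaves, so there is no vigorous class to separate.

First, mark as missing any shoot killed by girdling below its annual growth, because its own leaves may not have been the source of infection.

Then fit two linked binomial models, each with random effects for tree and plot, since you have only one year. Model the logit of leaf necrosis probability on crown status and, if you recorded it, tree cover. Model the logit of mortality probability on the same variables plus necrosis probability and defoliation, which your leaf scars provide.

Report the crown status odds ratio with its interval. You can read it directly as a comparison among ordinary branch shoots.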